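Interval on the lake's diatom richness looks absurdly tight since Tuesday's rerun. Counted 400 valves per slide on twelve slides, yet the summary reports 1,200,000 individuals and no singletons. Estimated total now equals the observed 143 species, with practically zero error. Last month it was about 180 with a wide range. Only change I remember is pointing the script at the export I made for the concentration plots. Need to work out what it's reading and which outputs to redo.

The script is almost certainly reading concentrations as counts. Twelve slides at 400 valves is 4,800 individuals, and 1,200,000 is exactly 250 times that. If every value was multiplied by 250, each singleton became 250 individuals. Chao1 estimates unseen species from singletons and doubletons, so with neither it returns the observed 143 and essentially no error. Tuesday's estimate is an artefact.

First I'll check the input path and open that file. If each slide sums to 100,000 and every entry is a multiple of 250, it's a uniform scaling. If the totals differ, each slide probably has its own conversion factor. Either way, the fix is to point the script back at the raw counts. If those are missing, I can divide each value by its slide's total and multiply by 400, which should give whole numbers provided no taxa were dropped. If it doesn't, I'll go back to the count sheets.

The rerun should show 4,800 valves, the singletons restored and an estimate near 180 with its wide interval. If it differs, I'll compare the species list and script with last month's for merged or filtered taxa.

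I need to redo anything since Tuesday that depends on actual counts: Chao1 or ACE and their intervals, rarefaction and extrapolation curves, coverage, Fisher's alpha, and any count models or intervals from resampling valves. That includes figures and numbers already pasted into drafts or sent to anyone. Observed richness, presence-absence results, and per-slide percentages, Shannon and Simpson values should be unchanged, unless bias-corrected. Pooled proportions and Bray-Curtis distances are safe only if the scaling was uniform. The concentration plots can stay, since the export was meant for them.

To stop this recurring, I'll put the units in both filenames and make the script halt unless every slide sums to 400. Checking for whole numbers alone wouldn't catch it, because multiples of 250 would pass.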